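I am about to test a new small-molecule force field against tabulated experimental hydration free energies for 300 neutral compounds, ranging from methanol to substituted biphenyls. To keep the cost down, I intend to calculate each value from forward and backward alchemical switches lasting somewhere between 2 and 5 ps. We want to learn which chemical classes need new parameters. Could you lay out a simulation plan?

Work recorded in a fast hydration switch includes dissipation that depends on how the solute is coupled, particularly on how its cavity is opened. The resulting error would appear in your benchmark as a fault of the force field. Conventional linear coupling can add roughly 2 kJ/mol, and up to about 10 with less suitable soft-core parameters. Enveloping distribution sampling (EDS) with negative smoothness makes the cavity earlier and more gradually, and with few exceptions it dissipates less.

First, fix the duration at 5 ps. Neither approach can be trusted at 2 or 3 ps, whereas both come near 4 kJ/mol accuracy for most solutes at 5 ps.

Second, apply soft cores to both van der Waals and electrostatic interactions. AMBER18's form is adequate, with α = 0.5 and β = 12 Å².

Third, run every compound at equilibrium in its uncoupled state A and hydrated state B. Keep snapshots, and find each state's mean μ and standard deviation σ of the gap U_B−U_A.

Fourth, build the EDS potential, which a custom integrator can handle:

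U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

For each compound, assign E(λ) = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). The multiplier −10 is a starting point borrowed from simple model systems.

Fifth, drive λ between 0 and 1 from both sets of snapshots, including the moving offset in the work. Obtain the A-to-B free energy by the Bennett acceptance ratio and add E(1). Without that addition, the number describes a shifted state and cannot be compared with experiment.

Finally, group the deviations from experiment by chemical class. EDS should help the biphenyls more than methanol. Where a class is off by only a few kJ/mol, repeat its members at 10 ps, by which point either coupling matches equilibrium results. Send for reparameterization the classes that are far off at 5 ps or still disagree after those longer runs.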